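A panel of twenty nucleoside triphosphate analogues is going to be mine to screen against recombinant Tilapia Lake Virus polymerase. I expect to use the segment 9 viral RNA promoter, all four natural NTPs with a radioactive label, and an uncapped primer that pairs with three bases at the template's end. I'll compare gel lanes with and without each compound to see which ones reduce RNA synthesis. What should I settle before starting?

An inhibitor screen needs a clear uninhibited signal, and this primer won't give me one. With this enzyme, the third match weakens extension in ATP and UTP and leaves no detectable product in the full mix. Retreating to ATP and UTP would leave me a faint band to work with. It might also mislead me: if CTP does crowd out that primer, which is plausible but unproven, a CTP analogue might do likewise and look like a hit.

I should remove the last base, leaving two cytidines that end opposite the +1 template position. I'll total the extended bands in each lane, expecting some read-through and, with four NTPs, two long products whose identity is unsettled.

Is the shorter primer sure to work? No, not for a quantitative screen. It repeatedly gives product in partial and full mixes, but that rests on unmeasured bands from one primer pair, so I need to check my own signal range.

I'll order the two-match primer and begin screening once replicate no-compound lanes stand clearly above no-enzyme lanes.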